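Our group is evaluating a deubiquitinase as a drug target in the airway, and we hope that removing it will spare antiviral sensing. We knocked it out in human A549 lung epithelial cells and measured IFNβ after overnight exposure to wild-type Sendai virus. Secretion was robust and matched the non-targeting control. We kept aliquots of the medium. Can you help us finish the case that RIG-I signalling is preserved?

Your case depends mainly on whether that result holds with other stimuli. In mouse fibroblasts, wild-type Sendai can induce normal interferon despite the absence of a protein that contributes to the pathway. The evidence covers one adaptor with little replication, and may not extend to human epithelium. Here is how to find out in your cells.

1. Put most of your effort into a stimulus panel. Obtain established attenuated Sendai strains deficient in the antagonists C or V, and test them alongside wild type, matching dose and sampling times. Include Newcastle disease virus, transfected in vitro-transcribed double-stranded RNA and mock controls. Transfected long poly I:C will help you assess MDA5 too.

2. Measure IL-6 in your saved aliquots, then IL-6, IFNβ and IFNα across the panel. Intact interferon can coexist with defective NF-κB activation, so judge them separately. Follow up low IL-6 with IκBα transcripts or a DNA-binding assay.

3. Assess IRF3 dimerisation and IRF7 activity, since the first can be normal when the second is reduced. Collect IFNα RNA and protein measurements early as well as late, because a late transcript sample can mislead. The mouse convention of measuring subtypes other than α4 does not transfer directly to human genes, and you should confirm that your controls make detectable IFNα.

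4. If IRF7 is scarce, express equal amounts in both lines. Divide each phospho-IRF7 signal by total IRF7 before stimulation, since the protein is degraded during the response.

5. Re-express the enzyme to see whether any defect disappears, using the condition that uncovered it. Compare how well the lines limit viral replication.

If all stimuli and branches look normal, you can call the enzyme dispensable in A549 cells, allowing for redundancy. Rescuable defects with several stimuli would mean that losing it does compromise sensing. Today you can claim only preserved IFNβ secretion with one virus, dose and time.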